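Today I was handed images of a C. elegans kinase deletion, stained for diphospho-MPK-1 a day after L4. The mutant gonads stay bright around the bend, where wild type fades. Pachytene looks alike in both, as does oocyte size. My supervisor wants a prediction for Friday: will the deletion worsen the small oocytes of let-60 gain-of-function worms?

I cannot predict enhancement from this. Ras is thought to shrink oocytes by activating MPK-1 prematurely in early pachytene, and that region is unchanged here. Our pictures resemble rskn-1 loss, which lights up the loop but acts like reduced signaling in crosses. I will say that suppression is a real possibility, then build doubles with activated let-60 and weak mpk-1 and compare them with the singles at 20 and 25 °C. Milder Ras defects and even larger mpk-1 oocytes would mean our kinase promotes this output. The reverse would mark an inhibitor.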